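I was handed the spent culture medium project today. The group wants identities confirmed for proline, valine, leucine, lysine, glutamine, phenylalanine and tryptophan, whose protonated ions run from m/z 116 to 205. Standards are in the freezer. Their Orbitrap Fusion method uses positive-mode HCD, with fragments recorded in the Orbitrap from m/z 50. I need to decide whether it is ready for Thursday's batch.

My heaviest precursor is only m/z 205, and that settles the scan range. On a Fusion, I watch for weak HCD fragments above roughly five times the first mass. Carrying a start of 50 over from a Q Exactive can therefore spoil spectra for precursors beyond about 250. For a broad metabolite survey, I would begin near 85 and collect the small fragments separately.

Here, five times 50 already covers every precursor, and these singly charged ions can only give lighter fragments. Moving to 85 would throw away proline's 70, valine's 72 and the 84 ions from lysine and glutamine. I am keeping 50.

Reports of that upper limit are mixed, and the ratio is approximate, so I will glance at tryptophan's fragment at 188 when I run the usual standards. I will use stepped normalized energies of 10, 30 and 50%, look for residual precursor at around 15–45% of the base peak, and compare the spectra head-to-tail with references. Then the batch can go ahead on Thursday as planned.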